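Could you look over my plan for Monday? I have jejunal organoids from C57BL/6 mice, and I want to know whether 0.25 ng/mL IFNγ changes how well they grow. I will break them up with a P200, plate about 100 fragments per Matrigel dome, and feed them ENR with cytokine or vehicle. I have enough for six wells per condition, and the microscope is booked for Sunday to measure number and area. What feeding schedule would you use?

Most people would put IFNγ in the first feed and keep it there until imaging. However, freshly broken fragments are injured, and even 0.25 ng/mL reduces how many establish. You could mistake that loss for growth inhibition. Vehicle wells cannot correct it, because it takes injury and cytokine together.

On Monday, plate from one pooled suspension and give every well cytokine-free ENR. Allow at least 90 minutes of recovery, equal across wells. Waiting until Tuesday gives a convenient margin. Count the established organoids, then add IFNγ or vehicle. Refresh on Thursday and return to plain ENR on Saturday, since five days of exposure can deplete Lgr5-positive stem cells. Four days is a working choice and has not been proven harmless.

On Sunday, read number as establishment and survival, and area as growth.

The timing evidence comes from one laboratory, so give a few spare wells IFNγ or vehicle immediately. Compare viable organoids per fragment seeded. Loss confined to immediate dosing indicates injury-dependent toxicity. If Tuesday's dosing also causes loss, wait longer or lower the dose.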